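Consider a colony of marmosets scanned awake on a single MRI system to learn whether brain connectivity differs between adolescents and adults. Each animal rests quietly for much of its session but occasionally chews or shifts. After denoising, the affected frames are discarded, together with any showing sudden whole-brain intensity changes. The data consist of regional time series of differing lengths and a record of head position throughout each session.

Model a session as quiet frames with typical displacement d, plus a disturbed fraction q. Discarding the disturbed frames from T acquired leaves mean displacement near d, a discarded count qT, and a retained proportion 1 − q.

The mean thus contains no q. Yet connectivity comes from T(1 − q) frames, so its sampling error scales roughly as 1/√[T(1 − q)], and artefact left around each disturbance can add bias that grows with q. Independence from d therefore cannot establish independence from q.

It follows that every connection must be correlated, across animals, with the count and proportion as well as the mean. Permute each measure across animals for a null. Put observed and null correlations in identical bins, scale each histogram to sum to one, and add the smaller value from each bin. Seek a total above 0.95 for all three measures.

If any fails, revisit denoising or exclude unusable scans and extreme outliers, then retest before comparing ages. Judge loss by proportion, since qT grows with session length. The cutoff is a convention from limited human data, so report all overlaps before and after changes.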